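Methylglyoxal helps copper kill tuberculosis bacteria when the two arrive together, but protects them when it comes first, possibly by rousing their defences. Another aldehyde in today's reading appears to do the reverse. Had I screened both on one timetable, I could have discarded a useful compound. My note in the margin says that a procedural choice can be right for one candidate and wrong for its close relative.

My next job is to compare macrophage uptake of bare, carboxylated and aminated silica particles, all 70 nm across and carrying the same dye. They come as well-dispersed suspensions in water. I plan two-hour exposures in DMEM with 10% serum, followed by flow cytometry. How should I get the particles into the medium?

I am tempted to write one recipe for three materials. But if their tolerances differ, part of my ranking will reflect how well each tolerates the recipe. The coatings are my aldehydes, and the dispersal step is my timetable. A coating that clumps could settle faster and seem especially attractive to macrophages. Unlike the microbiologist, I needn't take both procedures through the whole assay, because I can inspect the suspensions first.

I know that sonication can aggregate aminated polystyrene in serum-containing medium while leaving plain and carboxylated beads dispersed. Merely vortexed, those aminated beads start out mostly single, even with almost no zeta potential. The mechanism is unknown, so for silica this is only a suspicion.

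I'll make vortexed and sonicated aliquots of each type and size them at once by light scattering, with a medium blank. If only the sonicated one broadens, I'll drop sonication for that coating. Only if both are poor will I investigate the medium, concentration and stock.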